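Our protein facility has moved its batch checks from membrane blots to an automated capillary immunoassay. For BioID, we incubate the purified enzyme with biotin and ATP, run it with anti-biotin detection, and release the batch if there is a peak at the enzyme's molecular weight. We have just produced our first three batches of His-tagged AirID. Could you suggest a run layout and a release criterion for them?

Release AirID on the biotin peak of an added AviTag substrate. Active AirID without a bait does not detectably biotinylate itself as BioID does, so your present criterion would probably reject good batches. Separating the proteins in a capillary does not change that.

Pick an unbiotinylated acceptor protein that resolves well from the enzyme, which is roughly 35 kDa plus its tag. Incubate it with each batch, biotin and ATP, and prepare one reaction without enzyme. Run every sample with anti-His to locate AirID and with anti-biotin to measure the substrate. Pass a batch when its substrate peak is reproducibly well above the no-enzyme value. If all three fail, check the biotin and ATP first.

Certify this as ligase activity only. Users should establish proximity labelling with a bait fusion and a known partner, and they may see the fusion labelled too.

The missing self-signal is known from limited immunoblot work, so your instrument might detect a trace. An enzyme-only capillary will tell you, but leave it out of the release decision.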